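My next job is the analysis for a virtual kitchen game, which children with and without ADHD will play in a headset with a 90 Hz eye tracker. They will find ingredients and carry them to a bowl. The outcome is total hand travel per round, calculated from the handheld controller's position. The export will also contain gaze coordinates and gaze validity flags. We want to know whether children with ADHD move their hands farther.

Those validity flags give me a moment's pause. When one group loses more gaze samples, a difference in saccade duration or amplitude can turn inconclusive once loss enters the model, even if every recording looks acceptable. With saccades as my outcome and unequal loss, I would report fits with and without each child's percentage of invalid samples.

But hand travel comes from the controller. Its position is recorded whether or not the eye tracker can see a pupil, so a gap in gaze cannot shorten or lengthen the measured path. Adjusting for gaze loss could even do harm. If children who move more also lose more gaze samples, I would be subtracting part of the very difference I'm supposed to estimate.

I'll sum the distances between successive controller positions in each round, after the usual checks on that signal, and average the rounds for each child. Then I'll fit hand travel ~ group and report the difference with its 95% confidence interval, leaving gaze loss out.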